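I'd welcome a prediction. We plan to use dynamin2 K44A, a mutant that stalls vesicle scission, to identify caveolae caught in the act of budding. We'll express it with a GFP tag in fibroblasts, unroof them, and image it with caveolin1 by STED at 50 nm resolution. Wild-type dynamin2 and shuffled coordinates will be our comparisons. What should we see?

You would be defining a rare class of objects by what overlaps them in an image. If something close by carries the label, it can furnish that entire class. In cultured epithelia, the few cells that take up a reporter from above may be lying on the sheet, yet a flattened view counts them as part of it.

Your equivalent of those cells is mutant dynamin on clathrin coats, which often adjoin caveolae. Expect overlap with roughly a fifth of caveolae, perhaps twice the wild-type value. That would look like trapped budding, but this mutant is known to gather at clathrin without substantial accumulation on caveolae. Shuffling removes the adjacency, so the overlap can beat it, and a uniform membrane control would be no better.

A real partner of some caveolae can give the same 20%, so stain clathrin heavy chain as a third color in those same membranes. Inspect caveolae individually and recalculate occupancy for those more than 100–150 nm from a clathrin edge. Vary the distance, as it hasn't been validated. Signal borrowed from clathrin should fall toward chance in that group. Don't classify any caveola as budding from overlap that occurs only beside clathrin.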